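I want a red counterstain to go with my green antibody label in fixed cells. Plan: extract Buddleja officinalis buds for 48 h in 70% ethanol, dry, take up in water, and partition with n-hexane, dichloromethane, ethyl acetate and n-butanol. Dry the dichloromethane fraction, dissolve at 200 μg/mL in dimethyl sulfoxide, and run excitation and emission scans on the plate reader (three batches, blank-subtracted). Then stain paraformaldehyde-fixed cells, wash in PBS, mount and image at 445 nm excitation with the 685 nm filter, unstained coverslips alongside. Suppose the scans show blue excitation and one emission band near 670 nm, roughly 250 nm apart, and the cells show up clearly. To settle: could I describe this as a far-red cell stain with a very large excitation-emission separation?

Let's start with what we probably have in the tube. A dichloromethane-soluble plant fraction that absorbs blue light and emits near 670 nm looks like chlorophyll-type pigment, perhaps pheophytin or pheophorbide, although spectra alone won't identify it.

Our first concern is that we measured it in dimethyl sulfoxide but will use it in cells. Could the solvent be creating the separation? To undermine the description, the peaks would have to move together by something like a hundred nanometres, or the emission would have to leave the far-red. The bands of these rigid pigments usually move by roughly 5 to 15 nm between solvents. Aggregation in water can quench them, but pigment lodged in membranes or proteins can still fluoresce. We also have a direct check: if washed, mounted cells are clearly brighter than unstained ones at 445/685 nm, then blue excitation and far-red emission persist where we need them.

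Next, what does that 250 nm gap mean? In a chlorophyll-type pigment, blue light reaches a higher excited state, which relaxes before emitting. There is usually another absorption band near 660 nm, so the true Stokes shift may be only around 10 nm. That limits our terminology, but the practical separation is real. It also means a red laser may excite the stain, which would matter if we later added a Cy5-like label. Emission near 670 nm should stay well outside a normal green bandpass filter.

So yes, with those results we can describe it as a far-red fluorescent stain for fixed cells with a very large excitation-emission separation. We should quote the roughly 250 nm as the gap between the blue excitation peak and the emission peak in dimethyl sulfoxide, state that cells were imaged at 445/685 nm, and avoid calling that gap a Stokes shift.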